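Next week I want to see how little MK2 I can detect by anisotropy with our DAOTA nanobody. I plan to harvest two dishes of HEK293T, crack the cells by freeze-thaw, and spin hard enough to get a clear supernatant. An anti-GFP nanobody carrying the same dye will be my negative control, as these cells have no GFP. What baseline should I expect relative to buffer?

I should expect a high one, however clear the supernatant looks, probably because DNA and RNA stay dissolved. That would not be my true floor. If the anti-GFP probe exceeds its buffer reading, I'll add UltraNuclease to fresh lysate containing magnesium, at 2 µL per 10^7 cells, and give it 1.5 hours at 37 °C before spinning. That lowers the baseline, though perhaps not to buffer level. Warmth may do part of it, so I'll include iced and warmed no-enzyme tubes. After checking MK2 survival, I'll base my limit on matched, treated, MK2-free lysate.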